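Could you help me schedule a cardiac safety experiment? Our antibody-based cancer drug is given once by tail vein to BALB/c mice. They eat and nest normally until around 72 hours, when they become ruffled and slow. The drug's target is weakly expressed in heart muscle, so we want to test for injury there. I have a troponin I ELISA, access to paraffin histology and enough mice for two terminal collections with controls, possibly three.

Most people would bleed just after dosing and again when the coats become ruffled. Both samples could mislead you, because troponin can climb in healthy-looking mice and be normal again in sick ones whose hearts remain damaged. Paraffin sections will not reliably reveal what you missed.

Collect at about 24 and 48 hours instead, each with matched vehicle controls. Put a third collection at 6–8 hours.

Whether elevation ends after 36 hours or lasts through 48 varies by laboratory, so keep both main collections and confirm the timing in your own mice.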